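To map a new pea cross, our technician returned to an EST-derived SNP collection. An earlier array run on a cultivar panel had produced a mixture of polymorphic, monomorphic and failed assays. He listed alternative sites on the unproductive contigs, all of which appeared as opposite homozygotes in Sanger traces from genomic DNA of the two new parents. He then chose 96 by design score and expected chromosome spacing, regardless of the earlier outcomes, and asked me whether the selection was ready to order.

I told him that it was. Earlier outcomes matter when a transcript alignment is the only evidence that a candidate varies. A monomorphic assay then warns that miscalled reads, or reads from an uncommon haplotype, may have generated other predictions on that contig as well. Such contigs should wait behind untested ones and those with failed assays, whose troubles are usually confined to the oligo sites.

Here the parental Sanger traces settle the matter. The parents carry different alleles at every listed position, so those positions will segregate in their cross. Whatever went wrong with a neighbouring prediction cannot undo that direct observation. Penalising contigs for their history would open gaps in the map without making the remaining markers any more likely to be polymorphic.

Design score and spacing are thus the right criteria. He can submit the 96 as chosen, using the genomic flanks for oligo design, and allow for ordinary technical losses. As usual, both parents and an F1 should go on the plate to anchor the genotype clusters.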